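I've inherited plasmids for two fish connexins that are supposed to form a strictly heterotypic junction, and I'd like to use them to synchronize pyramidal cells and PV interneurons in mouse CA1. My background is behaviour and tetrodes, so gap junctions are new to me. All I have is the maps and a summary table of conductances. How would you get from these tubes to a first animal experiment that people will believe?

I'd verify the pair in cells, then in slices, and make the first animal experiment about spike timing. Start with whole-plasmid sequencing. If these are the engineered perch Cx34.7 and Cx35 LinCx pair, check that the intended mutations are present, because the wild types aren't selective.

Find a patching collaborator and test each against its partner, itself, Cx36 and Cx43 in connexin-deficient mammalian cells, with 10 to 15 pairs per combination. Cx36 matters especially because PV cells already express it. If your table shows self-coupling in frog oocytes, let these recordings decide, since it doesn't always carry over to mammalian cells.

Next, inject PV-Cre mice with a Cre-dependent AAV for one partner and a CaMKII-driven, Cre-off AAV for the other. That promoter alone leaks into interneurons, and cells expressing both could couple within their own population. Check your table for rectification before assigning partners. After three to four weeks, confirm separate expression and record pyramidal and PV pairs with chemical synapses blocked. Current passing between them, absent in controls, is your key evidence. If it's missing, stain for trafficking to contacts before raising the dose.

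Then use your tetrodes to compare the full pair, each half alone in both populations and reporter only, analysed blind. Prespecify millisecond cross-correlation, corrected for firing rate and shared rhythms, with the mouse as the unit. Six to eight per group is a reasonable start. Watch for epileptiform activity, and add behaviour once the physiology holds.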